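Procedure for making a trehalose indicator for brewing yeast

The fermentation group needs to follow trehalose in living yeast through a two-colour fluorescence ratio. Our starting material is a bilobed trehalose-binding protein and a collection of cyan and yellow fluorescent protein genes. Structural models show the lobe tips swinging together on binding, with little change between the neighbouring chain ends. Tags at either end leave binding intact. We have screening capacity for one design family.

1. Put the donor at one chain end and the acceptor at the other. The lobe tips look more promising, but a large insertion in each can cripple the protein. Ends that stay together can still alter FRET, probably by changing fluorophore angles.
2. Assemble the full grid of native and circularly permuted forms. Five per colour makes 25 constructs, and no dependable rule predicts the winners.
3. Scan emission at low and saturating trehalose. Advance clones in which one peak repeatedly rises as the other falls, in either direction, because intensity changes alone can be artefacts.
4. Try all nine combinations of three-, five- and seven-residue linkers, since tether length affects coupling.
5. Measure donor lifetime through ligand addition and removal. E = 1 − τ(sensor)/τ(donor alone) provides an independent check on transfer.
6. Titrate purified candidates with trehalose, maltose, glucose and mixtures, then recalibrate in yeast. Fusion and surroundings can both change binding.
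7. If the grid yields nothing, move to exposed loops clear of the binding site. The preference for ends has been tested on too few scaffolds to guarantee success.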